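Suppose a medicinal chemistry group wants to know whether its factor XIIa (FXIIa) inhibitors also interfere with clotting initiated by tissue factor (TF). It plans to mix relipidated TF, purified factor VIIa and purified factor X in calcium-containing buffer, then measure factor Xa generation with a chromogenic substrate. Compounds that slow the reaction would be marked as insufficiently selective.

Whether a TF-driven assay can serve as a selectivity control depends on what else it contains. In recalcified human blood at 1,000 s⁻¹, FXIIa contributes to fibrin formation on immobilised TF, and corn trypsin inhibitor removes more fibrin in absolute terms from collagen/TF than from barely clotting collagen. Laboratories report differing results, so those working with flowing blood should verify the effect and, unless it fails to appear, use collagen/TF as a primary test surface.

The purified mixture contains no factor XII. Whatever explains the behaviour of whole blood, FXIIa inhibition cannot slow this reaction, and the conventional interpretation stands.

Preincubate TF/factor VIIa with a concentration series of each compound or with matched vehicle. Start the reaction with factor X, stop timed samples with EDTA, and measure the factor Xa formed while generation is linear. Test each compound against preformed factor Xa too, to distinguish reduced activation from inhibition of the readout. Treat reproducible, concentration-dependent inhibition as off-target activity, and favour compounds that spare this system at concentrations that block FXIIa.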